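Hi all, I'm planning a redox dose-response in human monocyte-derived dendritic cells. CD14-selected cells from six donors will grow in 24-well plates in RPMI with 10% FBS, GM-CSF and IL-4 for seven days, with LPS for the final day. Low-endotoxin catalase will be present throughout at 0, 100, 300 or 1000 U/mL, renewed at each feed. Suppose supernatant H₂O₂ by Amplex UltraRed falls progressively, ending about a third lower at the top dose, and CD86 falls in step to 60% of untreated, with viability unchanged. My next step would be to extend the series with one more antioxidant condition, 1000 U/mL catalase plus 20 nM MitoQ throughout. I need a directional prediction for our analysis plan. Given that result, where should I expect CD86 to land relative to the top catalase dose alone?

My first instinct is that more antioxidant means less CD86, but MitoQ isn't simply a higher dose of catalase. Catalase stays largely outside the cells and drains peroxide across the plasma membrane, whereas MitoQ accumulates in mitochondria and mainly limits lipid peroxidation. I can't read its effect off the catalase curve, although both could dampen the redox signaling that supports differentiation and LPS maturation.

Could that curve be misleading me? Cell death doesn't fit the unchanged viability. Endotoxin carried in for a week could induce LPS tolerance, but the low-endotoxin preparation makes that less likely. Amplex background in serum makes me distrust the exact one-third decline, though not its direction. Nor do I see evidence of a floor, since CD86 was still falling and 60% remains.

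So I accept the curve, but I still need to know what kind of cell MitoQ will be acting on. I have been picturing an ordinary dendritic cell with a little less peroxide, whereas these will have spent their whole differentiation beside a peroxide sink. They could have adjusted their own oxidant production. Even so, I would naively expect such adjustment to bring them back toward normal at most, and nothing in these results warns of an overshoot.

Here I have to rely on the little experimental evidence there is for this culture system, because I couldn't have reasoned it out. After days in catalase, these cells show a stronger internal oxidant signal than untreated cells, for reasons that remain unsettled. MitoQ then opposes catalase's effect on CD86, although both are called antioxidants.

I would therefore predict CD86 above the top catalase dose alone, moving from 60% back toward untreated, and analyze it as its own contrast within donors, outside the dose trend. I'm fairly confident of the direction for this weeklong protocol, but can't give a size. To check the premise, I'd stain spare untreated, catalase and combination wells with an intracellular probe such as CellROX, expecting catalase alone to be brightest.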